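In patch-clamp work, approaching a neuron is usually treated as harmless preparation. In rat cortical cultures, it is not. The pressurized approach and indentation trigger a calcium plateau that starts before contact and spreads over hundreds of micrometers, reaching roughly a third of neighbors, though the fraction varies widely. A minute or two later, responding neighbors have a spike threshold about 2 mV lower, and those that spike repetitively fire faster when stimulated. Input resistance shows no clear change, so its stability does not establish that a cell is undisturbed.

Waiting lets threshold and evoked firing return to about baseline:

1. Approach, indent, release pressure and seal with weak suction. Note the time.
2. Wait 5-10 minutes after the latest seal, preferably 10, before measuring nearby cells. The shortest adequate wait is unknown.
3. Exclude cells with membrane injury or premature break-in.

Lower the approach pressure to shrink the plateau, but keep the wait: that reduction rests on a single-cell comparison, and its effect on excitability and seal success is unknown.

The trigger is mechanical. Pipette outflow and indentation open mechanosensitive channels, and the plateau spreads mainly through gap junctions. It requires neither membrane rupture nor potassium-rich solution, so filling the pipette with bath solution does not prevent it. The calcium may be what raises excitability, or the accompanying depolarization may be responsible. Waiting works either way.

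To check a different preparation, measure threshold and evoked firing in settled cells before and 1-2, 5 and 10 minutes after sealing a neighbor. Set the wait by the recovery time of cells that slowly depolarize during the approach, and keep 10 minutes if you find none.

The effect occurs in dense E18 rat cortical cultures at 21-29 days in vitro and room temperature, approached at +60-80 mmHg. Neighbors without a plateau show no detectable excitability change, and disconnected networks do not respond. Slices, intact brains, warm baths, and sparse or glia-rich cultures are untested, so treat the artifact as possible there.

Recovery is also uncharacterized for spontaneous firing, including cell-attached spike logging, and for the sealed cell itself. For these measurements, check whether activity drifts after sealing, and try the same wait as the first remedy.

By default, start a timer at every seal and wait 10 minutes before measuring threshold or evoked firing in any nearby cell.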